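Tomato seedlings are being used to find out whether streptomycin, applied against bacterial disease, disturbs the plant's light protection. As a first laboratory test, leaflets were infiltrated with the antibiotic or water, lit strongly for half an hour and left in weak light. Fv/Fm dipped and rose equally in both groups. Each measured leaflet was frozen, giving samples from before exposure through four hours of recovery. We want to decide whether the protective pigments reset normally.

Run the frozen leaflets from both groups through HPLC, because the answer has to come from the pigments.

Resetting takes two epoxidations, from zeaxanthin (Z) to antheraxanthin (A) and then to violaxanthin (V). The number still outstanding is 2Z + A, out of a possible 2(V + A + Z). Dividing gives the percentage left to reset:

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

Weak light makes little new zeaxanthin, so the downward slope mainly reflects epoxidase activity. If both groups peak together and treated leaflets descend more slowly, epoxidation is reduced. Replication should be sufficient to distinguish about ten points at four hours.

Fv/Fm could substitute only if the drug reached the epoxidase solely through extra photoinhibition. Yet streptomycin can slow this nuclear-encoded enzyme with no additional fall in Fv/Fm, possibly because it responds to stalled photosystem II repair.

That explanation is unproven and the evidence is sparse, so let the tomato curves decide. If they match, confirm uptake by showing that treated leaflets cannot restore Fv/Fm after severe light stress.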